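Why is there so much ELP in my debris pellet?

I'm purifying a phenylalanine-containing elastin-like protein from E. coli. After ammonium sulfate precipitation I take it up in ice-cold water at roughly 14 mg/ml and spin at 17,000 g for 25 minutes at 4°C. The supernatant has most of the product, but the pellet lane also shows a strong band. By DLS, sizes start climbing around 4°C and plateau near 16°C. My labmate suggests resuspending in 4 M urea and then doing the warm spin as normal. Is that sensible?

Try a 2-minute cold spin first. With 4 M urea present, your ELP may stay dissolved at 50°C or beyond, so you would have to remove the urea again before a normal warm spin could work.

Your DLS says you are centrifuging right where aggregation begins. That explains both lanes: the bulk is still in solution, while early aggregates, which can be invisible by eye, end up with the debris. The longer you spin, the more you lose. Think of about a third gone after half an hour, against a fifth or a little less after a couple of minutes. Don't count on slight dilution or dropping to 2°C to fix it.

Those proportions aren't established across ELPs, so check yours. Give aliquots 2, 5, 10 and 25 minutes, measure their temperatures on removal, and run both fractions on a gel. Scale band intensities for dilution and fraction volume, then take pellet/(pellet + supernatant) as your loss. Adopt the quickest spin that gets rid of the contaminants, and follow it with your usual warm step.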